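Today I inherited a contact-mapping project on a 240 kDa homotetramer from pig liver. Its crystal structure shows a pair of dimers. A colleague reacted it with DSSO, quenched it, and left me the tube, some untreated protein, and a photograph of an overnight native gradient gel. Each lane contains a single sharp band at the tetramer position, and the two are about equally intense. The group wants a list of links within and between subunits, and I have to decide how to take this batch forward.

A native gel produces bands by drawing folded assemblies through a narrowing mesh, so subunits travel together as long as their contacts hold. DSSO modifies lysines and bridges some nearby pairs. Sometimes a treated complex with a weak interface comes apart during the run despite being whole in solution. That is why new subcomplex bands would send me to size-exclusion chromatography, alongside untreated protein, before I considered discarding anything.

Here the treated lane has only tetramer, in the same amount as the control. Nothing split, so there is no apparent dissociation to investigate. I can accept the gel and proceed normally.

First, I will run treated and untreated protein on reducing and nonreducing SDS gels to tell DSSO bridges from existing disulfides. I will not insist that the monomer disappear or that a strong four-subunit band form. An intact tetramer may link mainly within its subunits or dimers, and more reagent cannot join surfaces that lack suitable residues.

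Second, I will cut out the monomer and oligomer bands from the reducing gel, digest them separately, and analyze each by mass spectrometry. The chains are identical, so pooling the bands would lose my best evidence of whether a link joins one chain or two.

Third, I will assign links found in the reduced monomer as intrasubunit. For each link identified only in an oligomer, I will extract its ion intensity from the monomer run as well. I will call it intersubunit only if that signal is absent, because the search often misses peptides that are present.

Finally, I will map the links onto the crystal structure, expecting most alpha-carbon distances to be within about 26 Å. Longer ones may indicate flexibility, model error or another conformation. A surface without links may still be a contact.

The batch goes forward, and I will set up the SDS gels this afternoon.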